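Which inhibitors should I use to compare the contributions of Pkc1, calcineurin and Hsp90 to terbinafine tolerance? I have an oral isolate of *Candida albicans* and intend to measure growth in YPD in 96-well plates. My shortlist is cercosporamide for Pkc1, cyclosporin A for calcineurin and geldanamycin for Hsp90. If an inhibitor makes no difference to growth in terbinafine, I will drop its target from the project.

Most people would reach for cercosporamide too, since it is the more selective Pkc1 inhibitor. Here it could put Pkc1 at the bottom of your ranking by mistake. There is a clinical isolate in which, in YPD, it boosts fluconazole and fenpropimorph yet gives terbinafine no boost, while staurosporine boosts each of them. Genetics in laboratory strains sides with staurosporine, as removing *PKC1* causes terbinafine hypersensitivity and putting it back restores tolerance.

Whether your oral isolate shows the same split isn't established, but staurosporine is the place to start. Combine it at 37.5 ng/mL with terbinafine at 2 µg/mL, incubate in YPD for 48 hours at 30°C, and read OD600. Run vehicle and every compound singly as well, so that a toxic inhibitor doesn't pass for a sensitizer.

Staurosporine hits many kinases, so pinning its effect on Pkc1 takes genetics in your own background. Swap it into the Pkc1 arm now, and follow any enhancement with a deletion and a complemented strain.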